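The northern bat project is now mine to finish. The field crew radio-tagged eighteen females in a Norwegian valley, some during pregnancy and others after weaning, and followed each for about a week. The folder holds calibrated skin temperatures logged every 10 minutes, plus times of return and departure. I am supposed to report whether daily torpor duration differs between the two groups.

These numbers come from the backs of animals that can sit cold for days and fly off without ever showing warm skin. If I treat the departure value or the mode as normal, I may be measuring torpor against torpor. The females that have weaned their young would probably lose the most minutes.

So my cutoff for each bat will be the 80th percentile of her whole week's valid data, less 3°C. A bout needs at least two readings in a row below it. I will add bout minutes from final return to next departure, use midnight to midnight when she stays home, and discard days lacking more than 60 minutes.

The step I cannot skip is plotting both lines over each trace. A bat warm for under about a fifth of her readings will still have a cold anchor. A cutoff in the twenties would signal failure, and I would present her totals as lower bounds.

Nobody has validated these constants physiologically. I will repeat the comparison without such bats, with a higher percentile and with other margins, and ask whether daily minimum temperatures point the same way.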